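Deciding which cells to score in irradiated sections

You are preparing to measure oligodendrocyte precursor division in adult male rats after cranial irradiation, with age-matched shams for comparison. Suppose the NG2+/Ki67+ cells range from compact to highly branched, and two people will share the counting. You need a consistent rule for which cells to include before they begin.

Base the rule on an added Iba1 stain. Microglia in division can be NG2-labeled and are usually still branched, so even an elaborate cell is not necessarily a precursor. In a few irradiated and sham brains, divide the number of Iba1+/NG2+/Ki67+ cells by all NG2+/Ki67+ cells.

A larger fraction after irradiation means pooling inflates the fold change. Equal, appreciable fractions inflate only the counts. If both fractions are tiny, score all double-positive cells. If either is appreciable, try scoring only Iba1− cells as presumptive precursors, and log the others separately.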